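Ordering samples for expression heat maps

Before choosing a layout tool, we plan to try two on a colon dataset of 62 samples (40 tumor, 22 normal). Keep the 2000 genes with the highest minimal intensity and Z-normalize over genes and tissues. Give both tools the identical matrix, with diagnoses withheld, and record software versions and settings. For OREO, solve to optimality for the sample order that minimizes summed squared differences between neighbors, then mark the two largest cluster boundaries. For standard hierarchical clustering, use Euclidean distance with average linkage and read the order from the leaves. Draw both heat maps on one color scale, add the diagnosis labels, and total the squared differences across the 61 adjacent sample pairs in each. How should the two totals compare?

I start with what is being scored: the sum of squared differences across the 61 adjacent pairs in an ordering of 62 samples. That is exactly what OREO is asked to minimize over all possible orderings. The leaf order from hierarchical clustering is one of those orderings, so on the identical matrix it cannot score below a true optimum. Marking cluster boundaries afterward changes neither the order nor the total.

I do wonder whether arbitrary branch orientation handicaps the tree. Its 61 internal nodes can each be flipped without changing the clustering, and a default orientation may put dissimilar samples side by side where branches meet. Optimal leaf ordering could therefore narrow the gap noticeably. To reverse the result, though, flipping would have to produce an order better than the best of all orders, which is impossible. Could it hide a tumor-normal separation? Flips keep every subtree contiguous, so a clean split into two diagnostic branches would survive. They could change how smaller tumor-rich and normal-rich branches line up, which affects the picture but not the direction of this comparison.

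Next I ask whether a tie is likely. Average linkage merges groups greedily by their average distance and does not optimize which samples end up as neighbors. With 62 noisy expression profiles, landing on the shortest path by accident would be very surprising.

So I expect OREO's total to be no greater than the hierarchical clustering total, and almost certainly strictly lower, by an amount that only the run will reveal. A higher OREO total would point to a scoring mismatch or an unfinished optimization. The lower total will mean smoother transitions between neighboring samples, while how well each layout separates tumor from normal is something I would read from the diagnosis labels.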